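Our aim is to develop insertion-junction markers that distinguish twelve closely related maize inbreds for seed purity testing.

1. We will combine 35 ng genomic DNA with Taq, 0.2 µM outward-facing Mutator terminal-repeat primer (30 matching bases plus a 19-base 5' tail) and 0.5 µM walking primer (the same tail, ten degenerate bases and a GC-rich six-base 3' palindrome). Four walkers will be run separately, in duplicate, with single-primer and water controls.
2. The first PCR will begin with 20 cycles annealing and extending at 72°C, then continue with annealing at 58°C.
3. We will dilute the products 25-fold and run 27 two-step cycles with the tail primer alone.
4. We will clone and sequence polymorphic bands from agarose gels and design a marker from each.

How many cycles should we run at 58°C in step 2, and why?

The Mutator primer and the walkers carry the same tail, so step 3 will amplify anything with that tail at one end and its complement at the other. I can't count on it to select insertion junctions as a nested PCR would. The enrichment has to come from the first reaction.

The 20 cycles at 72°C should make up to twenty single-stranded copies of each flank, already tailed at one end, while the walkers remain largely idle. In the first cycle at 58°C, a walker can land on one of these strands and copy through to its tail, completing a template for step 3. A walker landing on unrelated genomic DNA makes a strand with only one tail, and needs another priming event in a later cycle to become amplifiable. The junctions therefore have a head start, but every further cycle lets the walkers recruit more background from a large, repetitive genome.

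Could stopping early leave too little product? I estimate that 35 ng holds about 13,000 haploid maize genomes, giving up to a quarter of a million copies of each flank after the linear phase. Even with partial capture and dilution, 27 further cycles should give visible bands. A single cycle does seem fragile, though, because only a small fraction of a degenerate walker pool fits any given site. Two more would offer further chances of capture and begin copying the completed junctions.

I also wonder whether the complementary ends would suppress background by folding into hairpins. They should discourage short primer dimers, but true junctions have the same ends, so this won't favour them over longer walker products. Nor would duplicates expose those products, since they could be reproducible and even polymorphic. The planned controls with walker alone should reveal them, and sequencing will show whether the Mutator end continues beyond the primer.

I would run three cycles at 58°C and go straight to the dilution. I am fairly confident that the number should be this small, though less sure that three beats two or four for every walker.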